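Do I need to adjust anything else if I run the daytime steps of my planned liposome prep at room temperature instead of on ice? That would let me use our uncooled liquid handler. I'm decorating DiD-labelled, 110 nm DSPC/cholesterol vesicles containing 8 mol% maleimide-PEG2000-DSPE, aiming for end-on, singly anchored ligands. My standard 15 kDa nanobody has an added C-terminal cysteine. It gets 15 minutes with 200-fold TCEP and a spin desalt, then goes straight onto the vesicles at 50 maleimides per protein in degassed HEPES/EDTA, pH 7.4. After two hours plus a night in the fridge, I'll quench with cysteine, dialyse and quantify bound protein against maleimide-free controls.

DSPC melts at about 55 °C, and with cholesterol present these vesicles should be comfortable at room temperature, with DiD staying in the bilayer. Maleimide hydrolysis will speed up, but a couple of hours at pH 7.4 should leave plenty of a fiftyfold excess. Lysine addition remains much slower than thiol addition at that pH.

Suppose, then, that the warm prep gives as much bound protein as hoped, or more. Would that mean end-on, singly anchored nanobodies? The daytime steps include the TCEP treatment, and a standard nanobody has a conserved internal disulfide as well as the added cysteine. Burial protects that bond, but warming increases both the reaction rate and, generally, the transient opening that exposes it. With 200-fold TCEP, there is a risk that some molecules emerge with three thiols. They go straight from the desalting column to a surface crowded with maleimides, which could capture the internal cysteines before they pair again. The result would be misoriented or multiply anchored protein that counts as successful coupling. Maleimide-free controls wouldn't expose it, because they measure only adsorption and carryover of free protein.

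If coupling came out poor instead, I would think of reoxidised terminal cysteines or residual TCEP consuming maleimide. Degassing, EDTA and immediate mixing address the first, and the desalt addresses the second. Neither gives me much reason to keep the conjugation cold, and either would at least show up in the planned measurement.

So the temperature change matters most during the fifteen minutes when it could alter the product invisibly. This particular nanobody may well tolerate warm reduction, but establishing that would take a thiol count or intact mass comparison, which is more work than leaving one tube in an ice bucket. The handler gains little from taking over that short incubation anyway, since a spin follows it.

I would keep the TCEP treatment and desalt cold, then move the protein directly to the handler for room-temperature coupling, leaving the overnight refrigeration, quench and dialysis as planned.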